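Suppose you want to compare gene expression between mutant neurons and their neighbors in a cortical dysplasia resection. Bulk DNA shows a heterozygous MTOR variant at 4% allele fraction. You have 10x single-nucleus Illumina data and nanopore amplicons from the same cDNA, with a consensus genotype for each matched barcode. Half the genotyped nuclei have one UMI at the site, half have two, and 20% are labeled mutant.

**1. Are these labels ready for differential expression?**

No. With equally expressed alleles, the expected mutant share is about 2 × bulk allele fraction × mean(1 − 0.5^n), where n is each genotyped nucleus's UMI count at the site. Here that is 2 × 0.04 × 0.625, or 5%. The calls are fourfold higher, so the mutant group may contain many normal neurons.

**2. What should you do first?**

Genotype again, accepting only UMIs also found for MTOR in the Illumina data. This strict set is not guaranteed to lose the excess, so recalculate its expectation and compare. Raise read and UMI support thresholds in whichever set is far too high. If that includes the strict set, also remeasure the bulk fraction and run verified variant-free material.

**3. Which neurons should you compare?**

A workable choice is to let strict calls identify the carrier types, leaving sparsely genotyped types unresolved. Compare mutant and reference nuclei within those types using the larger barcode-only set. If that set alone runs high, report the expression changes that strict calls confirm.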